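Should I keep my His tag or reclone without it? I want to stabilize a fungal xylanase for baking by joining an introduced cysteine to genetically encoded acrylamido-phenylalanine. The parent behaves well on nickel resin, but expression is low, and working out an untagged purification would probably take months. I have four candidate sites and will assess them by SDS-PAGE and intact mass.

**Best answer:** Keep the tag for now, given the cost of losing it, but test the eluates before comparing sites. In myoglobin, this kind of staple can give dimers and oligomers after tagged nickel purification, making useful sites look like failures. That rests on limited evidence and is only a risk for your xylanase.

Run each eluate next to the unstapled parent, with and without reducing agent. Extra upper bands that disappear on reduction are disulfides and call for different redox conditions. If they survive, try ion exchange on the tagged enzyme, choosing the resin and pH to suit its isoelectric point and stability. Remove the tag if that fails. No site should be dropped for oligomers until it has had a second purification route.

Intact mass alone is insufficient, because your staple leaves the mass unchanged and one peak does not rule out dimer. Add iodoacetamide first and look for the 57 Da gain that marks unreacted cysteine. Wherever the tagged enzyme is monomeric and fully stapled, take it straight into your baking assays.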